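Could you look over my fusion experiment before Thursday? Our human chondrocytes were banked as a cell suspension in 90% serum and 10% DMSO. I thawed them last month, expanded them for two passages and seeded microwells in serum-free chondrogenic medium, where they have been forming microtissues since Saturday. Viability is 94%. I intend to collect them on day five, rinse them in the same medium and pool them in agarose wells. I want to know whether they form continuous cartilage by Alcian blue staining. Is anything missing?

Your ordinary rinse is fine. Extra care is needed when intact microtissues are thawed straight into serum-free medium. Their surface cells can die, presumably from the abrupt loss of the osmotic pressure supplied by protein, and remain trapped as matrix-poor seams after fusion. In that situation, one removes the DMSO in high serum and then lowers the serum in stages.

Your cells, however, were frozen as a suspension and passaged twice before any microtissue existed. The DMSO and any cells killed by thawing were washed away long ago. The microtissues have only known serum-free medium, so Thursday's transfer involves no drop in protein, and serum washes would serve no purpose.

Collect them on day five as planned, since young microtissues fuse well. Let them settle, rinse gently in warm chondrogenic medium and load equal numbers into each well. Culture at 2% oxygen, because 20% can give pale joints. After fourteen days, section several constructs, stain them together, inspect the interfaces and report the Alcian blue-positive fraction of each section's area.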